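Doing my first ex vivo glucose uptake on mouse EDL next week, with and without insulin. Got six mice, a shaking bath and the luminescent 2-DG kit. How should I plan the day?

Use each mouse as its own control, with one EDL basal and the other given insulin, alternating sides. Stagger mice about 20 minutes apart, freeze the muscles, and run the kit another day. Practice on a spare carcass first, because stretched or nicked muscles give high basal uptake.

Fast the mice for about four hours. Meanwhile, make Krebs-Henseleit bicarbonate buffer with 2 mM pyruvate, 8 mM mannitol and no glucose. Gas it with 95% O2/5% CO2 for 20 minutes, then add 0.1% BSA. Set the bath to 30°C with gentle shaking, and prepare labeled 2 mL portions for every step, a timing sheet and liquid nitrogen. Keep the vial headspace gassed throughout.

Dissect under terminal anesthesia or immediately after euthanasia, as your protocol allows, handling only the tendons. Allow 30 minutes' recovery, then 20 to 30 minutes with or without 60 nM insulin (about 10 mU/mL). That dose is maximal, so use roughly 0.6 nM instead if you're studying sensitivity. Transfer to the same treatments containing 1 mM 2-DG for exactly 10 minutes. Rinse in ice-cold buffer, blot, trim the tendons, snap-freeze and store at −80°C.

On assay day, weigh the muscles frozen, homogenize in the kit's acidic stop buffer, neutralize in the kit's proportions and spin. These kits are designed for cells, so test a few dilutions against the 2-DG6P standards before committing every sample. Include a muscle never exposed to 2-DG for background, which your practice carcass can supply. The kit detects phosphorylated 2-DG, so you don't need an extracellular space marker.

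Express uptake per mg of muscle per minute and compare with a paired t-test. Expect roughly 1.5 to 2.5-fold stimulation. Take the solei too if you can, as they usually respond more strongly and make a useful backup. If the effect is small, high basal uptake suggests damage or hypoxia, while no rise in phospho-Akt in the solei points to the insulin.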